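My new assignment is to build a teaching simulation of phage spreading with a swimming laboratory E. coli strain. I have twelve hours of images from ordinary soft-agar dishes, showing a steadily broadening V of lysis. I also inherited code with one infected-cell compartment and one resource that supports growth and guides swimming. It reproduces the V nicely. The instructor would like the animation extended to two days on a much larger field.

The single infected compartment and single resource catch my attention, because either can keep a simulated V open artificially. In agar, attractant spared by killing can pull the flanks together, leaving a slender infection traveling with the front. Matching twelve hours does not test that outcome.

I will first give nutrient R and attractant a separate equations. Next I will replace the exponential latent period with L ≈ 1/CV² sequential stages, where CV is its coefficient of variation. Infected cells will swim and consume without dividing. Drift will be χ∇ln[(1+a/a₋)/(1+a/a₊)], with sensing limits a₋ and a₊.

To avoid excessive clearing behind the front, I will use lysis rate ηf and burst size 1+βf, where f = R/(R+K) and K is the growth half-saturation constant. Phage reactions will fade out below one virion per grid cell.

After fitting χ and bacterial diffusion to front speed, I will check the predicted outlines, without refitting, against 48 hours on an oil-covered 24-cm plate. That will show whether our V really closes.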